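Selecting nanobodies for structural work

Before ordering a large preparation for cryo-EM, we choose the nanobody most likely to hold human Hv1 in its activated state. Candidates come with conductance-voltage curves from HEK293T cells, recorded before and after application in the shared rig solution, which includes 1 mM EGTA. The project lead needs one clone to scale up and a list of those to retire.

1. Repeat the recordings without external EGTA or EDTA before retiring any clone. Chelator alone moves activation roughly 40 mV negative in these cells, so a useful nanobody can appear inert.
2. Rank clones by their midpoint shift in that bath, at matched pH. Failure in EGTA does not exclude direct action, because gating may already be saturated.
3. Scale up a clone that still activates the weak zinc-binding mutant H140A and associates with Hv1 by FRET. Metal removal could also shift the curve, but would give no complex to image.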